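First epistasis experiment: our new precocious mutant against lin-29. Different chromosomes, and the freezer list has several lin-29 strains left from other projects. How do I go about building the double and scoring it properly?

Choose a lin-29 null that removes both isoforms, since a partial allele makes epistasis ambiguous. Check the freezer strains on WormBase, avoid extra mutations or transgenes, and sequence the lesion after thawing. Cross out any leftover hypodermal reporter such as scm::gfp (wIs51), which by itself can suppress precocious alae in lin-42 nulls and would mimic epistasis if it did the same in your mutant.

1. Outcross both mutants to the same N2, ideally about four times for the new one, and set up PCR genotyping.
2. Cross males carrying your mutation (heterozygotes are fine) to lin-29 heterozygous or balanced hermaphrodites. Homozygotes have vulval defects and mate poorly.
3. Single the F1s, let them lay, and keep genotyped double heterozygotes.
4. Single about 60 F2s, expecting one double in 16. Also keep animals homozygous for your mutation and heterozygous for lin-29, which give a quarter doubles if the strain proves sickly.
5. Grow N2, both singles and the double together at 20°C without starvation, using two independent double lines.
6. Score at least 30 each, blind, by DIC, just after the L3 molt (or whenever your mutant first makes alae) and again as young adults. Record alae as absent, partial or complete, and stage by gonad and molts because the vulva is abnormal.

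If the double lacks alae at both stages, your phenotype requires lin-29, consistent with your gene acting upstream. Persisting early alae suggest a downstream or parallel role. Count seam nuclei too, because an earlier lineage defect can persist even when alae are suppressed.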